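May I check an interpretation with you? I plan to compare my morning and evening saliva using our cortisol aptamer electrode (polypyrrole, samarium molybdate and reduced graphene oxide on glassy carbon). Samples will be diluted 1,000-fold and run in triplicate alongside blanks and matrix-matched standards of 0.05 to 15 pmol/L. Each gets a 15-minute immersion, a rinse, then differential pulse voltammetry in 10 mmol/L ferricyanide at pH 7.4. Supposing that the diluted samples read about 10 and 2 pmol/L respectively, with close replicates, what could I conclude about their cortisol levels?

Multiplying back by 1,000 gives about 10 nmol/L in the morning and 2 nmol/L in the evening, and both diluted readings sit within your standards.

Because you measure cortisol indirectly through the ferricyanide current, anything that coats or alters the electrode could imitate binding. However, the dilution leaves only roughly a microgram of salivary protein per millilitre, and your blanks and matrix-matched standards undergo the same immersion and rinse. Fouling would have to differ substantially between samples to create a fivefold gap, which seems unlikely if the standards give a clear response above the blank. The matrix should be cortisol-free or have its own cortisol accounted for.

Cortisone is the other consideration, since saliva usually contains several times more of it than cortisol, and dilution preserves that ratio. Appreciable cross-reactivity would inflate your values, particularly in the evening, so check it before claiming exact concentrations. It also falls through the day, so it would hardly reverse the comparison.

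You could reasonably conclude that your salivary cortisol was about five times higher that morning, at roughly 10 versus 2 nmol/L (3.6 versus 0.7 ng/mL). That fits the normal daily decline, although one pair of samples is not a clinical assessment.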